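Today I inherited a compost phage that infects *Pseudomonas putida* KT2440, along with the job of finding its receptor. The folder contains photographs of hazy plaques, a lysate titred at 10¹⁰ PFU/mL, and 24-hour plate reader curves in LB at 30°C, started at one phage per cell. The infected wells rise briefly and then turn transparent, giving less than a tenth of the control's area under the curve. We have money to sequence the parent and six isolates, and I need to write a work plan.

The hazy plaques make me ask whether LB will select anything. When a medium leaves cells with little exposed receptor, sensitive cells survive and swamp the mutants, and I would have to find conditions that give clearing first. But these LB cultures already turn transparent. Sensitive cells are dying, so I have no reason to change the medium. I will use LB for precultures, selection, purification and retesting.

1. I will grow the parent to OD600 0.5 at 30°C, dilute it, and plate a sample to establish the actual cell count.

2. I will fill 90 wells with 200 µL each, containing 10⁸ PFU and between 10⁴ and 10⁵ cells. The spare wells will hold sterile broth and cells without phage.

3. I will seal the plate, shake it, and read it after a day, looking again the next morning for slow growers.

4. I will count the clear wells, K. With N cells per well, the mutant frequency is −ln(K/90)/N. If K is below 20, I will use fewer cells, and if it is above 80, I will use more. Should every well grow, I will retest survivors, since resistant ones would suggest too many cells and sensitive ones unsuitable conditions.

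5. I will take survivors from independent cultures, streak each three times, and confirm resistance. Six will go for sequencing alongside the parent, and I will look for genes or pathways hit repeatedly.

6. I will measure free phage after ten minutes of adsorption at an MOI of 0.01. Receptor mutants should leave nearly all of it unbound, while the parent should remove much of it. Supplying the intact gene should restore both adsorption and plaquing.

The evidence on medium effects is narrow, and labs have had mixed results, so the parent's behaviour is my guide. I will include an infected parent control in each retest to check that it still clears.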